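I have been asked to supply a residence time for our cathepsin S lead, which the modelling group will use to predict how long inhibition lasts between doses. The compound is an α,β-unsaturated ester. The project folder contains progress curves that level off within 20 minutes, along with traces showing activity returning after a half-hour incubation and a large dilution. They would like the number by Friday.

Before I turn that recovery rate into a residence time, I need to know whether the compound still comes off after hours of contact. A weak electrophile can silence an enzyme long before the attachment becomes permanent, and progress curves count both states as inhibited. If this one eventually locks on, the model needs inactivation and enzyme resynthesis.

I will hold 100 nM enzyme with 500 nM lead for 1 and 12 hours, checking that both survive the wait. Each duration gets its own aged vehicle control, plus reversible and irreversible standards. After diluting 100-fold into substrate at five times Km, I will divide each final rate by its matching control rate.

If that fraction stays substantial and steady, I can report a residence time for the period tested. If it sinks towards zero, I will provisionally report slow inactivation, inspect the traces for upward curvature and seek a stable adduct by native mass spectrometry after removing free compound. Twelve hours is a rough first choice, so a continuing decline means later samples. For now, the mechanism is undetermined.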